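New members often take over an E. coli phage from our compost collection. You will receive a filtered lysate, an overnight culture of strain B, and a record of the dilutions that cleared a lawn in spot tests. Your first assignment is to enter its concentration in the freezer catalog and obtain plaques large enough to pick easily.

1. Pour 0.3% ordinary agar over a 1.5% base, because customary 0.5–0.75% overlays can make titers read severalfold low.
2. Leave agarose on the shelf. Despite its purity, an equally dilute gel can cut plaque width by half or more and lose counts.
3. Plate the same dilutions in 0.2%, 0.3% and 0.5% agar, with duplicates in three independent runs, because this guidance has not been established for every phage.
4. Keep 0.3% if softer agar yields no more plaques, since recovery has then plateaued. Record and retain the recipe so that catalog entries remain comparable.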